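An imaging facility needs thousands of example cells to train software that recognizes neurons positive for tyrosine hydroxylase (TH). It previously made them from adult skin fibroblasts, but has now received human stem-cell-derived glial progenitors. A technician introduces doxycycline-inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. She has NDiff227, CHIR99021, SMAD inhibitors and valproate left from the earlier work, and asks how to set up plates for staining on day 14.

1. What should she feed the converting cells?

She should use Neurobasal with B27, growth factors and doxycycline, leaving out CHIR99021, the SMAD inhibitors and valproate.

2. Why not reuse the earlier recipe?

The medium must match the starting cell. Fibroblasts benefit from CHIR99021, whereas glial progenitors in that recipe reach only about a tenth of the TH efficiency they could.

3. How can she verify this, given the sparse evidence?

She can run both media on independent batches and count TH-positive cells per well. General neuronal markers would miss the gap.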